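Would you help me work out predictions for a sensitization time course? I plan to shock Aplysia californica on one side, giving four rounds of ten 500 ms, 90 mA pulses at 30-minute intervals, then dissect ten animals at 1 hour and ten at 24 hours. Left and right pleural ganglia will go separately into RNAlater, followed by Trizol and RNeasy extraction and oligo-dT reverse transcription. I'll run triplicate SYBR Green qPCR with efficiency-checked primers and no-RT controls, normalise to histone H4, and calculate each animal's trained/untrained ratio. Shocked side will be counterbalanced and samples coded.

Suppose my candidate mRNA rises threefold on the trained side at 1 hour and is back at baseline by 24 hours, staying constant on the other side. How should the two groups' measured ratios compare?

From a pleural neuron's point of view, training is ninety minutes of repeated activity and serotonin exposure, mostly on the shocked side. Transcription responds, and the neuron carries that state into dissection. Cutting nerves is then another stimulus, which could induce the same genes on both sides and shrink your ratio. However, that would need enough time for substantial new mRNA to accumulate. With the usual isotonic magnesium chloride anaesthesia suppressing transmission, and both ganglia reaching RNAlater within minutes, little should be made or lost.

The same neuron might also adjust histone H4, and a one-sided change would not cancel within the animal. Yet H4 would have to triple to hide your response, while a 20% rise would still leave a ratio of 2.5. Histone transcription is chiefly tied to cell division, and these neurons are postmitotic, so a large, rapid, one-sided shift across the ganglion is unlikely. Comparing H4 Cq values between sides at equal RNA input will check this at no extra cost.

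You should therefore expect trained/untrained ratios near 3 at 1 hour and near 1 at 24 hours, taking your threefold rise to describe the whole ganglion. That is about 1.6 cycles of normalised difference versus none. Time both collections from the last shock and compare the groups' log2 ratios. The animals may still be behaviourally sensitized at 24 hours, which is entirely compatible with this transcript having returned to baseline.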